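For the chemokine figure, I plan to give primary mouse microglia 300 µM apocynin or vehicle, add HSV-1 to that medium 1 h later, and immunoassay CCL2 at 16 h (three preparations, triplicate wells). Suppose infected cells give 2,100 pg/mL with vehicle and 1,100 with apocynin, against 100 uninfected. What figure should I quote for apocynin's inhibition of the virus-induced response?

The virus-induced response is the CCL2 above the uninfected level. With vehicle this is 2,100 minus 100, or 2,000 pg/mL, and with apocynin it is 1,100 minus 100, or 1,000 pg/mL. Comparing the raw totals would give 48% inhibition, but that includes basal secretion.

One possible distortion is that apocynin damages the microglia, leaving fewer cells to secrete. To explain the result, it would have to remove about half the secretory capacity over roughly 17 hours. Apocynin at 300 µM is within the range commonly tolerated by cultured microglia, so injury on that scale is unlikely. A viability reading on the infected wells with and without drug would document this, but there is no reason to discount the figure in advance.

The calculation also uses one uninfected baseline for both treatments, although apocynin might shift basal secretion. That baseline is too small to matter much. Abolishing it entirely would give 45% inhibition, and doubling it would give 55%.

The figure to quote is therefore 50% inhibition of HSV-1-induced CCL2 release by 300 µM apocynin at 16 h. It should be calculated within each preparation after subtracting the uninfected value, and reported as the mean and spread of the three preparations.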